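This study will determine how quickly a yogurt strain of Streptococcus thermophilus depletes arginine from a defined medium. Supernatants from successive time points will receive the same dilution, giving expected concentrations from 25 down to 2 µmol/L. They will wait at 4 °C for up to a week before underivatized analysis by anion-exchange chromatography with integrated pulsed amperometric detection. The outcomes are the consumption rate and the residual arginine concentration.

Containers will be qualified before any cultures are sampled. Pure water will be held in each candidate vial type and injected both on filling and after seven days at 4 °C. Any response at arginine's retention time will be expressed as apparent arginine, b. Predicted bias will be 100 × b/C percent, where C is the true in-vial concentration. Our lowest samples therefore require b below 0.1 µmol/L to stay within 5%.

Calibration with new standards would not be enough. Unwashed glass produces a peak that overlaps the scarcely retained arginine and builds over a week to perhaps a couple of micromoles per liter. That could double our final readings and suggest that consumption had stalled. Support for this magnitude is slim, so our blanks will decide.

All solutions will go into polypropylene by default. Quadratic calibration will be verified over 1.5–30 µmol/L and repeated regularly as the electrode ages. Uninoculated medium will be run alone and with three spike levels, targeting 90–110% recovery, and its peak will be confirmed by an independent separation.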